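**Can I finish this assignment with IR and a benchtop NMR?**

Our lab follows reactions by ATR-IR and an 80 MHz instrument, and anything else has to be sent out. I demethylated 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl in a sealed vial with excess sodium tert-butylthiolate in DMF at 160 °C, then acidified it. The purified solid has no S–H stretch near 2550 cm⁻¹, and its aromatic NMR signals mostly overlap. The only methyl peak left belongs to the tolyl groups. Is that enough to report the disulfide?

**Best answer:** No, you need to send a sample out. Your conditions can strip one sulfur from this kind of biaryl and leave a dibenzothiophene, which I would consider the likeliest product. It also has no S–H stretch and no SMe peak, so both instruments would give the observations you describe.

Ask for accurate mass with gentle ionization. The calculated neutral masses are 398.116 for the dithiol, 396.101 for the disulfide and 364.129 for the dibenzothiophene. If the facility offers only electron ionization, sulfur loss could be fragmentation, so order combustion analysis as well. The disulfide requires about 16.2% sulfur, against 8.8% for the dibenzothiophene.

Your benchtop spectrum may offer a hint today. In CDCl₃, look downfield of the aromatic cluster, past roughly δ 8, for a two-proton signal that may resemble a singlet. The bay protons of a planar dibenzothiophene belong there, while a comparable twisted disulfide should resonate further upfield.

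This closure has very little precedent, so wait for the sulfur count before reporting either compound.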